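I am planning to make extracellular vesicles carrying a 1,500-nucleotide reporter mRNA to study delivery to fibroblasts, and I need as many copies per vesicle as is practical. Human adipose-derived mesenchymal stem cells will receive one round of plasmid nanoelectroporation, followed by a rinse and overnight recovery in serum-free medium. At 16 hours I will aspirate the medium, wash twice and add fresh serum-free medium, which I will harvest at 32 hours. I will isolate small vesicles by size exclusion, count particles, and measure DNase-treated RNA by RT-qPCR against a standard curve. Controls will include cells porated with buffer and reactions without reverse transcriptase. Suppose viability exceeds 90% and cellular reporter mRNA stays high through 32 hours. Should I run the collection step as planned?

Your reporter can only be packaged once it has been transcribed, so some delay after poration makes sense. But transcription from a delivered plasmid can begin within a few hours, which leaves much of the night for loaded vesicles to accumulate in the medium you intend to aspirate.

What does discarding that medium buy you? It removes leftover plasmid and material from injured cells, either of which could inflate your estimate. However, you already rinse after poration, and DNase treatment with reactions lacking reverse transcriptase deals with plasmid being counted as message. Viability above 90% limits the contribution from dying cells, although some RNA could still leak out and travel with the vesicles.

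The cost could be much larger. Nanoelectroporation briefly wounds membranes and admits calcium, which triggers repair, membrane shedding and the release of endosomal vesicles. You apply that stimulus once, so the extra secretion should fade as the cells recover. The period when strong secretion overlaps with abundant new transcript may therefore fall mostly before 16 hours. High cellular mRNA at 32 hours shows that cargo remains available, but tells you little about whether it is still being exported.

If loading subsides along with that response, you would harvest mostly routine secretions, in which long transcripts are scarce. They could still be clearly positive against the buffer control, which contains no reporter at all. You would then accept a poor preparation with no sign that a better one had gone into the waste. I think losing much of the total output is likely. I am less sure that early vesicles carry more copies each, because a burst could also release many empty ones.

I would therefore change the collection. Harvest and replace the medium at 8, 16 and 32 hours, and process the three fractions separately. Treat an aliquot of each with RNase before extraction, so that leaked RNA does not flatter the early samples. Then use the window with the most protected copies per particle for your fibroblast work.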